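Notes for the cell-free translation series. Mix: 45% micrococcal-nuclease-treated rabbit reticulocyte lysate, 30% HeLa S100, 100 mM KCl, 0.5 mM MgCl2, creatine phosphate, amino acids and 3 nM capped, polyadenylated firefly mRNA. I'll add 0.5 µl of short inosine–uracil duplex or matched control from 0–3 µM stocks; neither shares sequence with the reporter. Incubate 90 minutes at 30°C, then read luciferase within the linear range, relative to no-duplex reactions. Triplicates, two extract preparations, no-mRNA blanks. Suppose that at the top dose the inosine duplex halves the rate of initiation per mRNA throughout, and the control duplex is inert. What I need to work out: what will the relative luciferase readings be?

The light reports active luciferase accumulated over 90 minutes. That amount depends on the number of functional templates, their initiation rate and the fraction of chains that finish and fold. At 3 nM mRNA, initiation should be limiting, so halving it halves the output. The delay before the first enzyme appears is shared by both reactions, as is the gradual ageing of the extract.

Faster reporter decay could give the same kind of signal, and would lower the reading even if initiation were untouched. To turn 0.5 into roughly 0.3, however, the duplex would have to add a decay process with a half-life of about an hour. There is little reason to expect that. The duplex cannot guide cleavage of an unrelated sequence, nucleases that recognise inosine would cut the duplex itself, and the reporter is capped and polyadenylated. The micrococcal nuclease needs calcium and is normally silenced with EGTA, while background decay affects all tubes and cancels. Measuring intact reporter would help establish an unknown mechanism, but extra decay need not be added to this prediction.

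Inhibition could instead be hidden if the uninhibited reaction exhausted a substrate and the slower one caught up, which a linear luminometer response would not exclude. That requires reporter synthesis itself to drain the mix. With so little mRNA, added amino acids and energy regeneration, synthesis is more likely to fade through ageing that is independent of the reporter, which preserves the ratio.

The top dose of inosine duplex should therefore read about 0.5 relative to the no-duplex reaction after blank subtraction, and the control duplex should read about 1.0 at every dose. Lower inosine doses should fall between 1.0 and 0.5, although the information given does not fix the shape of that curve.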